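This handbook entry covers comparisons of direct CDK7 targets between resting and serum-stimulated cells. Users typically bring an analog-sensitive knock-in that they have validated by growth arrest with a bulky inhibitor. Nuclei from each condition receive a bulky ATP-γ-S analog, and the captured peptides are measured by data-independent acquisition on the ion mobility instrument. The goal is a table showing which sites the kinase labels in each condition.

1. Pilot the labeling in both conditions. Growth arrest demonstrates inhibition, but the same cells may deposit too little thiophosphate for any acquisition mode to measure. Use the knock-in alone if its specific signal is strong and known substrates appear.
2. Otherwise, express additional tagged analog-sensitive CDK7 in that line. This is the main intervention, because more active enzyme can lift weakly labeled sites above the detection limit.
3. Verify the increase by immunoblot, then immunoprecipitate the tag and probe for cyclin H and MAT1. The added subunit needs its partners to work.
4. Alkylate labeled aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester beside the original knock-in. The benefit is not established for every kinase, so require a clear gain before booking the instrument.
5. Run at least two replicates per condition. Exclude sites found in wild-type nuclei given analog or overexpressing nuclei given ordinary ATP, since these represent background.
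6. Check reproducible sites against inhibitor-treated cells with normal kinase levels, because overexpression can create targets. Report undetected proteins as unresolved, since they may still be substrates.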